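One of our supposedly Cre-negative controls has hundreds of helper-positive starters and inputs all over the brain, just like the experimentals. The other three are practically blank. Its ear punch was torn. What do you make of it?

My bet is that this mouse is really Cre-positive and was misidentified or misgenotyped. A torn punch makes a swap easy, and leak rarely gives hundreds of helper-positive cells with brain-wide inputs, especially when three other controls are blank.

In order of likelihood, I'd check these:

1. The mouse was mixed up with a littermate. Compare its sex, cage and surgery records, and look for a supposed experimental with almost no labelling, which would suggest a straight swap.
2. The original genotype was wrong. Repeat the Cre PCR on tissue from the animal itself, with known positive and negative samples and an internal control band. Spare sections will do with a fixed-tissue extraction kit and a short amplicon, ideally under 200 bp. If PCR fails, try Cre immunostaining or in situ hybridisation.
3. It received the wrong or Cre-contaminated helper virus. Pursue this if it is confirmed negative, by checking the aliquot and whether the pipette had been used for a Cre virus.

The quickest clue is in your existing images, since starters matching your Cre line's usual cell type and distribution point strongly to a Cre-positive mouse.

Keep it out of both groups until you have an independent genotype, and record any reassignment. If it stays unresolved, exclude it and report why. Taking a tail sample at every perfusion makes this easy to settle in future.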